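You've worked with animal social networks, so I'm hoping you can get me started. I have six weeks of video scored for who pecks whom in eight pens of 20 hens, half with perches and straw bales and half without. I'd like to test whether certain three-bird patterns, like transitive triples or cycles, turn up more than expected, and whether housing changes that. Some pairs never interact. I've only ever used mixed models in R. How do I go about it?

Use a triad census with a randomization test for each pen, then compare housing with pens as your replicates.

Build a 20 by 20 matrix of peck counts per pen, keeping aggressive pecks separate from feather pecking. Draw an edge from whichever hen pecked more in each pair. Leave pairs that never interact unconnected, and omit ties, reporting how many. In igraph, triad_census counts transitive triples (030T, ninth in the output) and cycles (030C, tenth).

For the null, keep the same pairs connected and flip each direction at random, 10,000 times. This handles missing pairs without inventing relationships. Calculate the proportion of complete triangles that are transitive, which averages 0.75 by chance, and see how often the randomizations match or exceed yours. Shizuka and McDonald's 2012 paper on triangle transitivity describes the method. Cycles are the complement, so this is one test.

For housing, plot the eight proportions and permute treatment labels across pens. Four versus four allows 70 allocations, so the smallest two-sided p-value is 0.029, and the effect size deserves emphasis. A binomial mixed model on triangles is less suitable because they share birds. For change over time, model fortnightly scores with housing, period and a random pen effect.

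Also compare peck rates and the fraction of unobserved pairs, because bales can hide pecks from the camera.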